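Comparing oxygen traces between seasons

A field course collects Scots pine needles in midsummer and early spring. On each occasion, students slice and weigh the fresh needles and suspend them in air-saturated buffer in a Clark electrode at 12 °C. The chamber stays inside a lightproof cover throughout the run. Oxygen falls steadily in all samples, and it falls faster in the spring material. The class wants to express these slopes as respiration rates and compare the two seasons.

An electrode trace is the sum of every process that adds or removes oxygen, so its meaning depends on which processes can run during the measurement.

Falling traces are misleading when pine thylakoids are illuminated to measure photosystem II. Light then drives an oxygen uptake that offsets production, particularly after cold acclimation, and artificial acceptors do not prevent it. Such assays should be purged to zero oxygen with nitrogen before and just after the sample goes in.

Here the chamber remains dark. Neither water oxidation nor light-driven uptake is operating, and oxygen consumption is itself the quantity of interest. Air-saturated buffer is the right choice, since purging would deprive respiration of the oxygen it needs. The ordinary procedure applies.

1. Calibrate the electrode at 12 °C, using air-saturated buffer and an oxygen-free standard.
2. Record a blank with buffer alone, to measure drift and the electrode's own oxygen consumption.
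3. Let the weighed slices settle in darkness for the same period in every run, then transfer them to a known volume of fresh, aerated buffer.
4. Seal without bubbles, replace the cover and stir at a constant speed.
5. Fit a straight portion of the decline while oxygen is still plentiful, and subtract the blank's rate of decline.
6. Multiply the corrected decline in nmol/mL/min by the liquid volume in mL and by 60. Divide by the tissue mass in mg to obtain µmol O₂ per gram per hour. Dry mass is preferable, because needle water content varies with season.
7. Average the runs for each tree, and compare seasons using trees as the replicates.

If the difference remains after allowing for mass and variation among trees, the class can conclude that the spring slices respire faster at the assay temperature.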